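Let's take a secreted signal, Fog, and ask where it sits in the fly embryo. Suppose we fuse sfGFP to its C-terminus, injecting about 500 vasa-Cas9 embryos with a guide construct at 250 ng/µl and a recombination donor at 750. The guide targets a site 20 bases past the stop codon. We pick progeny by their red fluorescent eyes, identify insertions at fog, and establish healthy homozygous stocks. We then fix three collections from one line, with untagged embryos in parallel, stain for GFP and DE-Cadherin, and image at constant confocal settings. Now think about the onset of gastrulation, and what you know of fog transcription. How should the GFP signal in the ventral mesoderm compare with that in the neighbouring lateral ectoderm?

Let's start with where the protein is made. There is a low, widespread maternal supply of fog, but Twist switches on zygotic transcription in the ventral mesoderm during cellularisation, before the furrow forms. The posterior midgut primordium also expresses it, while the lateral ectoderm has no comparable source at this stage. Since we stain with an antibody, we needn't wait for sfGFP to mature.

Could secretion erase that difference? Fog would have to spread and be retained laterally at levels matching those in the cells making it. But we also detect protein in secretory and endocytic vesicles, and Fog's normal effect on apical constriction stays close to its source. Freely diffusing protein is also the pool least likely to survive fixation and washing. We might get a softer boundary, but the ventral excess should remain.

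Next, we have only one line, so could an editing error or stray insertion give us a pattern peculiar to it? The guide cuts in the 3′ UTR, where a small indel would leave the coding sequence intact. We have located the insertion at fog, and because fog is essential, healthy homozygotes argue against serious disruption, including from the eye marker if it remains. A stray donor would need to acquire both expression and a translatable GFP in the early embryo, strongly enough to mask the real pattern. That is unlikely, and a modest change in fog levels would still leave Twist deciding where it is transcribed.

So we should see clearly stronger GFP staining in the ventral mesoderm than in the neighbouring lateral ectoderm. We expect a band along the forming furrow, probably punctate and enriched towards the apical side of the constricting cells outlined by DE-Cadherin. The lateral ectoderm should be weaker, though perhaps somewhat above the untagged background.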